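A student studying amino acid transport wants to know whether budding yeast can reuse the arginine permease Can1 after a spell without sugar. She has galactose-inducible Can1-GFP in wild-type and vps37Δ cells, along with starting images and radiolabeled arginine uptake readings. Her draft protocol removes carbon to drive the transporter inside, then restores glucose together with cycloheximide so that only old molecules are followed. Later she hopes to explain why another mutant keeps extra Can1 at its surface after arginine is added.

**1. If uptake never recovers, can she conclude that Can1 is not reused?**

She cannot, because the inhibitor might have prevented its return. The uracil permease Fur4 travels back to the surface of refed vps37Δ cells within an hour, yet 0.1 mg/ml cycloheximide makes that recycling undetectable. The evidence is confined to one cargo, mutant and dose over one hour, and the mechanism is unknown. She has to find out whether Can1 behaves similarly.

**2. How should she rewrite the protocol?**

She should let glucose repression limit synthesis and make the drug an experimental variable. The Fur4 timings provide a starting point. She induces for about 90 minutes in galactose, chases for 20 minutes in glucose, and measures uptake. She then withdraws carbon for about 60 minutes, confirming that Can1 actually leaves the surface.

Next she divides the culture, giving glucose to both portions and 0.1 mg/ml cycloheximide to just one. She images and assays them at about 3, 10, 30 and 60 minutes, reporting 100 × uptake / pre-starvation uptake. Recovery of both readouts only in the untreated portion indicates recycling that the drug blocks. She should do this in vps37Δ, since wild type may simply send the cargo to the vacuole.

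**3. How could such a block help explain her other mutant?**

Once confirmed for Can1, it lets her watch internalization without return traffic. Starting with surface Can1, she treats mutant and wild type with either arginine or cycloheximide for up to two hours, checking that each triggers clearance in wild type. For the drug cultures, she plots percent initial uptake on a log axis against time.

A shallower mutant slope suggests impaired internalization. Matching slopes, with a delay only in arginine, suggest increased recycling, although a subtle entry defect remains possible. Because the triggers differ, she should seek independent support, such as normal ubiquitination of surface Can1.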